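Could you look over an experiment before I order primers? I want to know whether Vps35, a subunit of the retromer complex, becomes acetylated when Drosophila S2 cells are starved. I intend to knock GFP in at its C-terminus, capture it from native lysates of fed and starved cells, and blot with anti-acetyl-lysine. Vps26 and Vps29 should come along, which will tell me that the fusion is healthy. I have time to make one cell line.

Make that one line with GFP on a partner, and leave Vps35 untagged. A terminal tag can suppress acetylation of the protein that carries it, so Vps35-GFP could look blank in both conditions even if the native protein responds to starvation. Recovering Vps26 and Vps29 would show only that the fusion assembles. Switching to a short epitope is no guarantee either.

1. Choose a bait that binds Vps35 stably and runs away from it once the tag is added. Vps29-GFP is a reasonable candidate because it is much smaller. Confirm that it recovers Vps35 well.
2. Lyse fed, starved and untagged parental cells under native conditions with deacetylase inhibitors. Capture on GFP beads, using washes that keep the three subunits together.
3. Divide each eluate between a silver-stained gel and blots. Check on the gel itself that Vps35 separates from its neighbors.
4. Confirm which band is Vps35 by mass spectrometry.
5. Probe with two independent anti-acetyl-lysine antibodies if you can, since they recognize different sites, and read the native Vps35 band.
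6. Divide its acetyl signal by the amount of Vps35 recovered, using unsaturated images. Compare that ratio between fed and starved cells across independent preparations.

Draw no conclusion from a blank Vps29-GFP band, because that protein now carries the tag. If you later want a Vps35 fusion for acetylation work, first compare its ratio with that of untagged Vps35. Should no partner work as bait, use an antibody against the native protein.

The evidence for suppression comes from the yeast septin Shs1, and the mechanism is unknown. Vps35 may tolerate GFP, and a partner's tag could have effects of its own. With only one line, however, the untagged target gives you the more trustworthy answer.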